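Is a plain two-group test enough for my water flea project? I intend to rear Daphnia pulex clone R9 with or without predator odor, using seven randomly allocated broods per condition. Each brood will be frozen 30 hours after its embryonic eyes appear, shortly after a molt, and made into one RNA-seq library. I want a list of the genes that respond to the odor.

Yes. Collecting by age causes trouble in R9 at about 42 hours after eye appearance, late in the first juvenile instar (the interval between molts). Broods of that age form two expression groups that differ more than exposed and control broods do, so an uneven share of each group can pass for an odor response.

You are freezing recently molted juveniles at 30 hours, when R9 does not show that division, whatever produces it later. Keep all fourteen broods, fit your usual count model with `~ treatment`, and report the genes passing your false discovery threshold.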